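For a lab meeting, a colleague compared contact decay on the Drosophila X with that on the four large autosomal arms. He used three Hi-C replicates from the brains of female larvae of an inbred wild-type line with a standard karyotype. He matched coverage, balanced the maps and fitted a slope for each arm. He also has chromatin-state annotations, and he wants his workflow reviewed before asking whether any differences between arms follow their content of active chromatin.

The workflow suits these samples. Comparing the fly X with autosomes needs an extra control when the X is present in one copy. Fly homologs pair somatically, and simulations suggest that a fibre without its partner refolds to give shallower decay, even with unchanged chromatin states. Matching coverage would leave that effect behind. These larvae are female, however, so the X has a homolog to pair with, just as every autosomal arm does. There is no missing partner to simulate, and he can finish in the ordinary way.

1. Downsample raw cis counts so that all five arms have equal coverage per bin. Keep the replicates separate so that their variation stays visible.
2. Balance each chromosome on its own, leaving out the first two diagonals, which are prone to ligation artefacts.
3. Calculate the median contact signal P at every separation s within each arm, and plot the curves on logarithmic axes.
4. Fit log P = a + b log s over the same linear stretch for all arms. With 25 kb bins, 50–375 kb is a sensible starting range. A less negative b means slower decay.
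5. Subtract the mean autosomal slope from the X slope, and compare that value with the differences among the autosomal arms. Confirm it in every replicate and with a second normalization.
6. Repeat the fits within active, Polycomb and other chromatin. This step matters most for his question, because active chromatin decays more slowly, and an arm rich in it can have a shallower overall curve.

If the arms differ overall but agree within each state, their composition is a reasonable explanation. If they still differ within states, he should report that composition does not account for everything. If the X falls within the autosomal spread, he can report that it shows no detectable difference over the fitted range.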